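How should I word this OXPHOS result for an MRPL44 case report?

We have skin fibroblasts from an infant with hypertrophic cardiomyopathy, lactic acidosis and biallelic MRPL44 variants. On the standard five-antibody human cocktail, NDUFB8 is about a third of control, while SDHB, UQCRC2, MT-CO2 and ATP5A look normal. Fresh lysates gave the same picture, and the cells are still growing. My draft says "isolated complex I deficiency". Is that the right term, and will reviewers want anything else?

**Best answer**

For now, write "reduced NDUFB8, with complex IV status undetermined". Your only evidence on complex IV is MT-CO2, which can look normal in fibroblasts with a mitoribosomal defect even when the enzyme is deficient and the disease is fatal. Perhaps residual translation is enough to maintain a long-lived protein, although that idea is untested.

Two experiments matter most. First, get respiratory chain enzyme activities measured, including complex IV. Second, probe for COX4, which can reveal the loss despite being nuclear-encoded. It migrates at roughly 17 kDa, close to NDUFB8, so use another membrane, or an antibody from a different host in a second fluorescence channel. Don't use it as your loading control.

If you can get whole-cell proteomics, include several controls and plot log2(patient/control mean) per subunit. Sort the points by complex and by large and small mitoribosomal subunit, then look for whole groups moving down. Expect complex II to hold steady. You may find both ribosomal subunits lowered, or a slight complex III loss that the blot missed.

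You can then write "complex IV deficiency" if activity is under the testing lab's reference range. Write "reduced abundance" if either marker or the subunit group is repeatedly under the control range. Reserve "unaffected in fibroblasts" for normal activity together with several normal subunits.

To tie the findings to MRPL44, transduce patient and control cells with wild-type cDNA or a control vector, and work out patient/control separately for each vector. Only the cDNA should help. Measure uncoupled respiration too, as maximal rate and spare capacity can recover much better than basal rate.

Don't describe the variants as mild because MT-CO2 survives, or translation as intact without pulse labeling. This pattern is known from very few patients, so its frequency is unknown and COX4 may not always be the better marker. Your enzyme assay will settle it for these cells, though the heart could be worse affected.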